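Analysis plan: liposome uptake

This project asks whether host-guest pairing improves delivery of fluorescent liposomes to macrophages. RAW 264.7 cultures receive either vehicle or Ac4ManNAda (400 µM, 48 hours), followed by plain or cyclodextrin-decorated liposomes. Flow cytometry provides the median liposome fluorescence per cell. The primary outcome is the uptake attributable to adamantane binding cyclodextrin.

We will estimate recognition as decorated minus plain liposome uptake within one labeled batch, and activation as labeled minus unlabeled uptake of plain liposomes. The split is necessary because labeling alone raises CD11b and drives CD86 and F-actin to roughly lipopolysaccharide-induced levels, without nitric oxide.

Cyclodextrin-free controls will compare the reagent with tag alone (amantadine and adamantanecarboxylic acid, up to 800 µM) and sugar alone (2 mM ManNAc), reporting markers as treated/vehicle fluorescence. We expect partial activation from the tags and none from ManNAc. Because supporting evidence is limited, we will also test 400 µM Ac4ManNAc and check for endotoxin.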